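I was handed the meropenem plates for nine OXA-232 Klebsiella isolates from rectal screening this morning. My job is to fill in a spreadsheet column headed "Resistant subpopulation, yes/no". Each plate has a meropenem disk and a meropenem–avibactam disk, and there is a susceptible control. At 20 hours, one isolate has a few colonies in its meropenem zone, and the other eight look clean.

I can't write "no" yet. OXA-232 is OXA-48-like, so survivors could still be too small to see, and those eight stay "undetermined". I'll record diameters, photograph everything and continue at 37 °C to 40 hours in total. Same-species colonies at either reading mean "yes", and only zones still clear tomorrow are screen-negative.

Could the drug decay? I'll keep the control equally long and repeat if its zone shows growth. Clear avibactam zones would suggest that late colonies depend on the enzyme. The timing is thinly supported, so firm calls need population analysis profiling.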